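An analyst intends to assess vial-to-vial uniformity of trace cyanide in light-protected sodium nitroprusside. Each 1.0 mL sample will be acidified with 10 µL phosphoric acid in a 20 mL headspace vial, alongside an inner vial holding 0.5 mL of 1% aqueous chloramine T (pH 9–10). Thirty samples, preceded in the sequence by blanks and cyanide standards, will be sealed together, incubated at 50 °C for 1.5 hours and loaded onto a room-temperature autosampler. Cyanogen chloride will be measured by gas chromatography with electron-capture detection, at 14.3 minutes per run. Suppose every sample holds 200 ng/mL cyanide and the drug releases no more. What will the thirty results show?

Acid releases hydrogen cyanide, which diffuses into the inner vial and becomes cyanogen chloride. Does that product survive the wait? It remains in contact with alkaline chloramine T, in a roughly two-thousandfold excess. Cyanogen chloride hydrolyses to cyanate at pH 9–10 on a timescale of tens of minutes to hours, and active chlorine can accelerate the loss. Partitioning into the headspace slows this, but the gas keeps redissolving.

All vials start together, yet thirty runs take about seven hours, so the last sample ages much longer than the first. The standards run earliest and cannot correct for this. Preparation should be staggered to give every vial the same reaction time, with identical standards interspersed to measure any remaining drift.

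As planned, the results will probably decline with injection order, starting nearest 200 ng/mL and falling increasingly below it. The steepness needs a holding-time test, but the trend would make identical samples appear non-uniform.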